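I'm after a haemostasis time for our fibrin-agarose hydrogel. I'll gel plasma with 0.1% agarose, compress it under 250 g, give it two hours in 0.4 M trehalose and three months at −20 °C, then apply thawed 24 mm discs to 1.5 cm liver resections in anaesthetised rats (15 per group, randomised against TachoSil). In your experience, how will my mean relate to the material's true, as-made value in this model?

The patch works mainly by covering the cut and offering a dense fibrin surface on which the rat's own platelets and clotting factors act. So the question is whether storage changes that structure enough to alter bleeding.

Ice can coarsen a watery gel and make it weep on thawing. Yours, though, has already had much of its water pressed out, and two hours is ample for trehalose to penetrate a thin sheet. At 0.4 M, it should limit the damage from freezing and dehydration. Labile plasma factors may decline at −20 °C, but the fibrin is already polymerised, the animal supplies fresh factors, and you aren't relying on living cells in the patch. To lengthen haemostasis appreciably, storage would probably have to leave discs that tear or no longer conform to the liver, which seems unlikely with this preparation.

This is a prediction, since TachoSil provides no fresh comparison, but I'd expect your mean to be close to the as-made value, with any storage effect small beside the variation between rats.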